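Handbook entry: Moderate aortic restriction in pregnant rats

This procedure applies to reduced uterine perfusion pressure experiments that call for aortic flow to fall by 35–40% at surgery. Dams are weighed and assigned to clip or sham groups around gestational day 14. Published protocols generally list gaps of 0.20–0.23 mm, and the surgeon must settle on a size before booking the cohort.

Reporting "40% less flow" with those gaps would mislabel near occlusion, since they immediately remove about 85% or more.

1. Start near 0.43 mm to leave a moderate restriction. This older estimate needs verification.
2. Measure aortic flow below the clip site in pilot dams, using a transit-time probe for ten minutes before clipping and five afterward. Keep anesthesia constant to limit drift.
3. Calculate 100 × (1 − after / before) per dam, because baselines vary.
4. Widen the gap for reductions above 40%, and narrow it below 35%. Adjust gradually, because flow responds nonlinearly.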